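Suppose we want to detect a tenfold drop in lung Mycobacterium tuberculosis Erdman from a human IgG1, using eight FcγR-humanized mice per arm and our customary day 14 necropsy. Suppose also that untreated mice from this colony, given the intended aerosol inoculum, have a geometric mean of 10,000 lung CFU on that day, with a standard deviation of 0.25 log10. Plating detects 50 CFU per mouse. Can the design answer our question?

A lung count reflects the bacteria deposited and their net growth until necropsy. Protection is the distance between control and treated log counts, so it is measurable when it fits above the detection limit and exceeds the sampling noise.

The first condition deserves attention in humanized mice. Their untreated lung burdens run below wild-type burdens at two weeks before catching up by four, which makes about day 21 the default when only wild-type experience supports the earlier date. Here, though, the assumed counts belong to the humanized colony itself, at the right inoculum and on the right day, so we can calculate directly.

The available room is log10(10,000) − log10(50) = 2.3 logs. A tenfold drop uses one log, leaving treated mice near 1,000 CFU, twenty times the limit.

Assuming similar scatter in both arms, the standard error of the difference is 0.25 × √(2/8) = 0.125 log. At this group size, 80% power in a two-sided 5% test requires about three standard errors, or 0.38 log. The target effect is eight standard errors.

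Both conditions are comfortably met, so keep day 14.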